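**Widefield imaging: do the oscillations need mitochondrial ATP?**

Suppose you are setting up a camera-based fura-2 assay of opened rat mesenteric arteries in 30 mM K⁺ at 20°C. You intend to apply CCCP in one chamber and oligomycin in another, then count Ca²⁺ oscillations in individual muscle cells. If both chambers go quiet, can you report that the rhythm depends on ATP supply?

Matching traces cannot establish that. Oligomycin suppresses these oscillations at least partly by raising reactive oxygen species (ROS), whereas CCCP acts differently. Findings vary between laboratories, so test your own tissue.

Run each drug at 1 µM with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. Time-matched vehicle and MitoTEMPO-only chambers must keep oscillating. Measure total ROS, since superoxide probes can miss the increase.

If MitoTEMPO restores activity beyond its effect alone, do not assign that portion to ATP loss. Wherever inhibition persists, measure ATP.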